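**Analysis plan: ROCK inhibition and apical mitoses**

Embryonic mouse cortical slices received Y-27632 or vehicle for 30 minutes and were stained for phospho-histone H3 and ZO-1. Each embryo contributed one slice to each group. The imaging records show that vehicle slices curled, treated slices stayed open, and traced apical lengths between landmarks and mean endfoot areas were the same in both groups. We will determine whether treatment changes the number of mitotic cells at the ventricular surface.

The primary outcome will be ordinary apical mitotic density, calculated as 100 × count / traced length in μm.

This measure misleads when a treatment changes the amount of surface occupied by the same cells. Brief nocodazole exposure, for instance, can thin the wall and lengthen its apical side by about a quarter, lowering density by about a fifth. Treated values must then be multiplied by the measured expansion. That response is not consistent across laboratories, so each preparation should be checked against its own length measurements.

Here, landmark lengths and endfoot areas match between groups. The slices differ in curvature, but their cells are equally spaced, so we will compare densities without correction.

An observer using coded images will count apical phospho-histone H3-positive cells along the curved surface. Sections will be pooled within each slice, and treated and vehicle slices will be compared as pairs, with the embryo as the experimental unit. We will report the mean paired difference and its 95% confidence interval as the change in apical mitotic abundance.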